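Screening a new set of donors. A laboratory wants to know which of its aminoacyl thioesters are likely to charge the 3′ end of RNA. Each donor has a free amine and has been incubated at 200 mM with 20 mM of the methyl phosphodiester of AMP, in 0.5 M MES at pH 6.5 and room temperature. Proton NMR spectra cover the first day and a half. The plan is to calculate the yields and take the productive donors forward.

Check the charge on the model's phosphate first. A 5′-monoester such as ordinary AMP strongly suppresses thioester aminoacylation in near-neutral water, probably because its extra negative charge raises the diol's pKa. A screen run on AMP can miss useful donors and should be repeated on plain adenosine.

This model, however, is a singly charged diester, like the linkage to RNA's last residue. Diesters react comparably to nucleosides, so the existing spectra are suitable and the plan can proceed.

Add the H1′ integrals of the 2′-ester, 3′-ester and bis-ester, then divide by the H1′ total for all forms of the model, including starting material. A simple alanine thioester should give roughly a fifth to a quarter conversion. Apply no correction for the phosphate.

Results from different laboratories are mixed, so check that the hits also charge a labelled RNA annealed to its complement. The duplex suppresses reaction at internal hydroxyls, and a cold denaturing gel near pH 5 preserves the esters. Donors with similar yields may change places on RNA.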